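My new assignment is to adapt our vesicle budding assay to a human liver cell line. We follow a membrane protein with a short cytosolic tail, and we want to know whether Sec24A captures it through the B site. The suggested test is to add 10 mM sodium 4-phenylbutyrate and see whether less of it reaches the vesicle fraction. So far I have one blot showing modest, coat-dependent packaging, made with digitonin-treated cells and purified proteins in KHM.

A negative result would be hard to interpret with these reagents. KHM contains about ten times more acetate than my drug dose, and acetate binds the arginines that hold carboxylates in the B site. My untreated sample might already be partly inhibited, leaving a smaller difference to detect.

So I will run the reactions in 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. Permeabilizing in KHM is fine, provided that the last wash and resuspension use chloride. The coat proteins need exchanging too, and my control gets NaCl to match the drug's sodium.

I will bud for 10 minutes at 37°C, with p24 as a positive control and a Sec24A B-site mutant for full blockade. To allow for lower vesicle yield, I will divide my cargo's treated/control ratio by the mean for several B-site-independent cargoes. Sec22b can be one, since I am using Sec24A.

I cannot assume acetate explains the modest band. Comparing the two anions at matched ionic strength, with and without drug, will tell me whether it matters here.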